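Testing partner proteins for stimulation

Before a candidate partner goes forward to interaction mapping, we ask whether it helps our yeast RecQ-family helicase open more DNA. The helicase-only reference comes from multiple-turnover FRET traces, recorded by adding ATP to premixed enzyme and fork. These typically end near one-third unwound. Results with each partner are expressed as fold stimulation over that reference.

Measure the reference in both mixing orders before calculating stimulation. Adding ATP last may halve it, so a partner could merely restore yield the helicase can reach alone.

1. Preincubate helicase with ATP and magnesium, then add fork, to test its unaided activity. Include monomeric preparations, which can also respond.
2. Run the existing order alongside, matching time, temperature and final concentrations, because this effect is established for only one enzyme.
3. If the plateaus differ, test partners both ways against the matching reference, so that each stimulation claim carries its conditions.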